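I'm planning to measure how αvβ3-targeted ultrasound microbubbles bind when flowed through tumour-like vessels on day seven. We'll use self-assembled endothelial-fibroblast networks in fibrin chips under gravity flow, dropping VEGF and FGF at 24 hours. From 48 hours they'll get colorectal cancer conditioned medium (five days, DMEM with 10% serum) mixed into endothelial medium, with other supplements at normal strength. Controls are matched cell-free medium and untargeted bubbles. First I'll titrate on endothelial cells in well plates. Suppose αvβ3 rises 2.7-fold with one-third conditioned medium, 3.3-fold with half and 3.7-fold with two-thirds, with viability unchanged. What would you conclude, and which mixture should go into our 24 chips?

The titration would show that conditioned medium raises endothelial αvβ3 with diminishing returns. One-third already gives about 73% of the highest expression, and doubling the fraction adds only 37% to that level.

The wells, however, differ from the chips in what the cells must accomplish. A monolayer need only survive, whereas cells in fibrin must connect, open lumens and keep them open until day seven, without added VEGF or FGF after the first day. Medium that has fed cancer cells for five days is likely to be depleted of glucose and glutamine and rich in lactate, and it may contain proteases that loosen fibrin or factors that alter fibroblast contraction. Exposure begins at 48 hours, while the network is still forming. Unchanged viability in wells therefore says little about whether bubbles will be able to pass through the vessels.

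Dilution of supplements is ruled out because they remain at normal strength, and the matched medium accounts for added DMEM and serum. That control has not been consumed by cells, though, so treated networks alone could become narrow or disconnected. Tumour factors might instead support growth, but the plate result cannot say which effect will win. Binding would register either change, since vessel geometry sets bubble delivery and wall shear under gravity flow. Untargeted bubbles reveal nonspecific trapping, but cannot fully correct for the shear dependence of targeted adhesion or rescue a closed network.

The modest gain in receptor at higher fractions does not justify that added risk, so one-third is the mixture to use. Before committing all 24 chips, run a few with that mixture and its control to day seven and track fluorescent beads through them. If both perfuse similarly, proceed. If both are open but bead speeds and vessel diameters imply different shear, adjust the pressure heads for the binding assay. If the treated networks perfuse poorly, lower the fraction until they stay open and establish that αvβ3 is still induced there.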